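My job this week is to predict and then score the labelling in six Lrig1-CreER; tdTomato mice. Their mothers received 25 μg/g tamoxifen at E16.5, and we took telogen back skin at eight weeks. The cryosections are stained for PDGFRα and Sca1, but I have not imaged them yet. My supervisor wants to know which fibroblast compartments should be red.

That dose paired with sensitive tdTomato stands out, because it can label efficiently enough to reach below the upper dermis. Label mainly in arrector pili and dermal papilla would suggest sparse induction. Here I also predict red papillary dermis, many sheath cells, reticular fibroblasts and an occasional Sca1+ cell in otherwise mostly dark fat.

I will verify efficiency in one litter, then divide red PDGFRα+ cells by all PDGFRα+ cells per compartment and mouse. Reticular label won't disqualify anyone; uninduced controls will test leakiness. Its extent is poorly documented, so I must measure it.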